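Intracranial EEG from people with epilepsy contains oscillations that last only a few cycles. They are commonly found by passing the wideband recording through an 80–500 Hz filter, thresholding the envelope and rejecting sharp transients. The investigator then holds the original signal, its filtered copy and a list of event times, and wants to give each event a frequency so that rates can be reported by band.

The events last only a few cycles, so their spectra must be broad. Model one as a sinusoid at f₀ under a Gaussian envelope of standard deviation τ. Its amplitude spectrum is approximately

A(f) ∝ exp[−2π²τ²(f − f₀)²].

With f₀ = 70 Hz and τ = 15 ms, amplitude at 80 Hz is nearly two-thirds of the maximum. Even a perfect filter passes this tail, and transient rejection spares a real oscillation.

Filtering multiplies A by the filter response, moving the maximum to about 80 Hz. Searching only above 80 Hz does the same. Recovering f₀ therefore requires both unfiltered data and a wider search.

Accordingly, take the raw signal's Stockwell spectrum (Gaussian window, standard deviation 1/f seconds) at the envelope maximum. Search 60–500 Hz after handling any 60 Hz line noise, and inspect higher frequencies for artifacts. Require a trough separating the peak from slower activity. Count peaks below 80 Hz as gamma, separately from ripples (80 to under 250 Hz) and fast ripples (250–500 Hz). Gamma can make up about a fifth of detections, but the share varies, so measure yours.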